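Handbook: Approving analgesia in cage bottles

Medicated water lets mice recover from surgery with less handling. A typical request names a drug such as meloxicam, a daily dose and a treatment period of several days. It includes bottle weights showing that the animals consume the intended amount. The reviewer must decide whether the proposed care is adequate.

1. Calculate 0.5^(12 ÷ half-life in hours) to estimate what survives a day without drinking. Mice drink mainly overnight, so correct daily intake cannot guarantee continuous cover.

2. Question rapidly cleared drugs. Meloxicam's 2.3-hour half-life gives about 3%. Expect daytime levels below the estimated therapeutic range, although lost pain relief remains unproven.

3. Reject five days of meloxicam at 20 mg/kg/day, because it risks gut injury and serious illness, particularly in females.

4. Ask the veterinarian for another drug or route, then check plasma and pain before lights-off, when cover is likely weakest.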